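How much of a number belongs to the name we put on it? Add calcium to a mild seaweed extract, weigh what settles, and you may be tempted to label it alginate. But other polysaccharides and further material settle too, and alginate may be only a small part.

Or watch an amide's infrared band fade under illumination, and label the loss hydrogen bonding. In triarylamine amides, the light can make radicals that also drain the band, probably by clustering with neutral molecules. Both labels claim a whole that they only partly own. Now consider an enzyme.

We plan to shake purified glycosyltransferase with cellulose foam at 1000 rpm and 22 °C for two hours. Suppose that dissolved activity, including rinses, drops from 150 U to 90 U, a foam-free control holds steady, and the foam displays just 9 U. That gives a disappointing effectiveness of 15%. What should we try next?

Look at the denominator. It is a whole loss under one label, and it swells with every other cause of loss. Those 60 U are our pellet or our faded band, and bound enzyme may be only half of them. We could discard a foam whose real effectiveness is 30%.

Shaking with a carrier can inactivate the enzyme left in solution, however steady the control. Denaturation at the surface is suspected but unproven. So repeat the loading, measuring protein as well as activity before and after, rinses included. Use foam-shaken buffer as the protein blank and check for precipitate. Take yield from protein depletion, and divide foam activity by the original activity of that depleted protein for effectiveness. If dissolved specific activity has fallen, try 500 rpm, but compare activity per gram of foam before switching, because faster shaking may still give the more active catalyst.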